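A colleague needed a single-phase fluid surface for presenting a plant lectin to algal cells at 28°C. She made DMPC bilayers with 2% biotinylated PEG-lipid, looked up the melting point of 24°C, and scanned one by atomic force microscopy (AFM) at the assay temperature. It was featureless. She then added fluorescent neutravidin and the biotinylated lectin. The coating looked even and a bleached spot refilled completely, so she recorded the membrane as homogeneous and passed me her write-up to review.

The scan was taken before the neutravidin went on, and the assay runs only four degrees above melting. That close to a transition, binding protein to anchors can apparently induce gel domains. They are too small to see optically, and anchors move around them, so the spot still refills.

I would ask above all for paired AFM images at 28°C, about 3 µm wide: one bare, and one after an hour with the usual protein loading in the liquid cell. If patches appear, she should check that warming removes them reversibly and that coated DOPC lacks them, since protein clusters could mislead her.

She should also compare diffusion with a fully fluid reference and intermediate mixtures, matching support, anchors, loading and temperature. For a brief circular bleach, D = 0.224w²/t, with radius w and recovery half-time t. A reproducible dip below the fluid plateau suggests obstacles.

The evidence comes from DMPC/DPPC mixtures, so her surface may differ. Until she checks, the write-up should say "connected fluid that may contain gel nanodomains."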